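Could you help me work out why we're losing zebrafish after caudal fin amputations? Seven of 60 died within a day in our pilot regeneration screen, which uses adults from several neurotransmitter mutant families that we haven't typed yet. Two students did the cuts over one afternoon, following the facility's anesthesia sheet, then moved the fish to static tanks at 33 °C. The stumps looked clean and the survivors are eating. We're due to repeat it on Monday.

My best bet is too long in anesthetic, especially if fish went under in batches. Next is abrupt transfer to 33 °C static water, where oxygen runs low and ammonia builds. Some mutants may also tolerate either poorly. Check whether any family carries dbh (dopamine β-hydroxylase), since routine 160 mg/L tricaine often kills adult nulls.

Sort the deaths by student, tank and family, since clustering points to handling, water or genotype, respectively. Genotype any saved carcasses alongside survivors.

On Monday, anesthetize singly in fresh tricaine at pH 7, cutting as soon as each stops responding. Use 80 mg/L for every possible dbh null, allowing slower induction, and 160 mg/L for the rest. Recover at 28 °C, then warm over several hours with aeration, at most five fish per liter and daily water changes. Log recovery times and keep the fins for genotyping.

Start with a small group including wild types. If deaths continue, use 28 °C and accept slower regeneration.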